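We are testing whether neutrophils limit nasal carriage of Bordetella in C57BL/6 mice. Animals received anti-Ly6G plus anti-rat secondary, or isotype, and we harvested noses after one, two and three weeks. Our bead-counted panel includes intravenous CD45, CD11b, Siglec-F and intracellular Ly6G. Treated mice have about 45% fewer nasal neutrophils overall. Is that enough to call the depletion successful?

The usual check compares total neutrophils, but that can hide the near loss of one subset. Over weeks, Siglec-F+ nasal neutrophils may stay suppressed while Siglec-F− cells fall inconsistently.

Split your extravascular CD11b+ Ly6G+ gate by Siglec-F. For both populations at all three harvests, report absolute counts and 100 × (1 − mean treated count / mean time-matched control count), with confidence intervals. Apply your success threshold to each, since unchanged carriage cannot exclude a role for surviving cells.

Not every laboratory sees this imbalance, so check for it in your files.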